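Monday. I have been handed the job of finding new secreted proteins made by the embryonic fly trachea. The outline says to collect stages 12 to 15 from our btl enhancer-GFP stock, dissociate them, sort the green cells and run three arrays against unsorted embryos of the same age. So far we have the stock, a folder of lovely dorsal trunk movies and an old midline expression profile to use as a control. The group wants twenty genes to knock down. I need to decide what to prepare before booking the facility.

The stock is what I should reconsider first. Our movies look tracheal because we know which shapes to watch, and the sorter will go by brightness. Direct btl reporters are also active in amnioserosa, lateral ectoderm and endoderm, on top of the familiar midline. I could subtract our midline profile and still spend months on an amnioserosa protein. With this label I should expect trachealess to do little better than double.

So I will look for another enhancer, or a second colour that overlaps GFP only in trachea. Either needs testing. Moving to btl-GAL4 is no safe escape, since I have no evidence that it sorts more cleanly.

For each candidate line I will turn up the gain, image entire embryos at stages 12, 13, 14 and 15, and write down every tissue that glows.

Then I will book a pilot with loose, medium and strict gates. My qPCR panel, sorted over whole embryo, needs trachealess, single-minded for midline, a marker for every other glowing tissue, and twist for unlabelled mesoderm. If twist hangs on, I suspect carryover and try the stricter gate. If off-target markers keep pace with trachealess, I change the label.

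An exclusive marker should rise by about p/f, the tracheal fraction of sorted RNA divided by the tracheal fraction of embryo RNA. Taking f as 0.1, a pure sort would give tenfold. I must not back-calculate purity from trachealess, though, because its expression elsewhere and array compression both pull the number down. How much of the usual shortfall comes from label, gate or measurement is unsettled, so my own pilot matters.

Once I have arrays, I will bin genes every 0.5 log2 units and tally their in situ annotations as tracheal, ubiquitous, elsewhere or nowhere, remembering that "nowhere" can mean a failed stain.

If enrichment never improves much, I will write "reporter-positive cells", use the list only for ranking, and stain all twenty candidates before any knockdown.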